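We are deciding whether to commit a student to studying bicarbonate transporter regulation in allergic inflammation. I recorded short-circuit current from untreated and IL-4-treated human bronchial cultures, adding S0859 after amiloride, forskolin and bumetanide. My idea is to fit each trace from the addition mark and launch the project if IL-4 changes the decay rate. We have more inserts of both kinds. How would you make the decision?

Hold the decision until you have separated two opposing responses. S0859 causes a short-lived rise before the fall, even with CFTR blocked. Its sensitivity to CaCCinh-A01 points to calcium-activated chloride channels, on evidence from very few donors. IL-4 boosts such currents roughly tenfold, so a larger rise could masquerade as altered bicarbonate transport.

1. For each condition, give spare inserts amiloride, CFTRinh-172, forskolin and bumetanide, followed by S0859 or vehicle. Record how long the rise lasts and where current settles.

2. Fit your existing traces beyond that period with I(t) = I∞ + A·exp(−t/τ), where I∞ is the plateau and A the amplitude.

3. Cross-check in fresh inserts using the lowest apical CaCCinh-A01 exposure that abolishes the rise. Abandon the blocker if suppression fails or forskolin-stimulated current suffers.

4. Use subtraction of the baseline-corrected control only as an approximation, and only if it returns to baseline. Otherwise you would remove true inhibition.

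Go ahead if the difference in apparent τ survives later fitting windows and agrees across methods. If the rise hides most of the fall, base your decision on plateau inhibition.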